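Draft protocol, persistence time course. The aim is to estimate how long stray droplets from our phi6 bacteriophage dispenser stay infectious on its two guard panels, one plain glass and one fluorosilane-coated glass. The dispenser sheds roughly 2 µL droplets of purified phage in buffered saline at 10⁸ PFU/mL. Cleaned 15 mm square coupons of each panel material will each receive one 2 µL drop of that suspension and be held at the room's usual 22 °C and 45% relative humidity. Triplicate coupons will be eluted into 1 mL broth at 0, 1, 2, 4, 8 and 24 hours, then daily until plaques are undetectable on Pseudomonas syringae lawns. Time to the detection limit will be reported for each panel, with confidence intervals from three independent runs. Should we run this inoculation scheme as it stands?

The first thing I would question is giving both materials the same drop, because it will spread on clean glass and bead on fluorosilane. The bead should dry more slowly, changing how long the enveloped phage spends in concentrating salt, so a difference in plaques could reflect drying as much as surface chemistry. That would confound a study of intrinsic antiviral activity. You want to know what happens to stray droplets on these panels, though, and real ones will spread or bead in the same way. Your volume, liquid, titer and room conditions all match the dispenser's, so forcing equal footprints or drying times would make the answer less relevant.

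A plaque requires a phage that is both infectious and recovered, so phage stuck to a coupon would look the same as dead phage. A small saline deposit should dissolve readily in 1 mL of broth, but the wet time-zero sample cannot establish recovery after drying. That remains a modest risk of calling a panel clear too early. Carryover is unlikely to suppress plaques, since the saline is diluted 500-fold and the coating is bound to the glass.

The assay could also run out of range too soon, but each drop delivers 200,000 PFU. Assuming you plate 100 µL, one plaque represents 10 PFU per coupon, leaving about four logs to follow. Time to that limit depends on the starting load, which here is the real one. Daily sampling will only bracket the endpoint, and that is adequate for a practical persistence estimate.

I am confident you should run the inoculation scheme as it stands. At the first negative time point, overlay the eluted coupons with host-seeded soft agar as a cheap check for infectious phage left behind.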